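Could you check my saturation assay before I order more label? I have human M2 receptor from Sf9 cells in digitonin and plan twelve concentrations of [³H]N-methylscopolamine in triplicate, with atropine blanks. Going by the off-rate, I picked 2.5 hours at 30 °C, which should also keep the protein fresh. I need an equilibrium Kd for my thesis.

Binding in this extract overshoots at about 20 minutes, then sinks to a level that stays constant between 9 and 21 hours. That stable remainder points to slow redistribution toward lower affinity rather than continuing protein decay. Your off-rate does not reveal this process, and stopping at 2.5 hours would overestimate binding.

Incubate for about 15 hours instead. Verify this by following specific binding from the first minutes through 21 hours at concentrations below, near, and above the expected Kd of 10 nM. Each trace should have finished falling before your chosen time.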